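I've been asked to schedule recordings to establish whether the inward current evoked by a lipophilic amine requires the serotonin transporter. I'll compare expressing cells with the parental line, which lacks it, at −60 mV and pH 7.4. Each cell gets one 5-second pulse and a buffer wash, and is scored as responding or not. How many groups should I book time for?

This compound won't necessarily stay outside. Anything that soaks into a cell can act there, then seep back once the bath is clean. Here that could shrink the transporter current and stretch its tail, making the amine look weak and slow to leave. Not every lab finds this, so for a study of maxima or rates I'd check, recording at pH 5.5 and switching straight into saturating cocaine.

Could it change my score, though? Both distortions work through the transporter, so neither can create a response in parental cells. In expressing cells, a smaller or longer current still counts as a current. The amine may well accumulate, but size and duration don't enter my answer.

Two groups will do. I'll interleave expressing and parental cells over three days, with the ordinary bath and buffer wash.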